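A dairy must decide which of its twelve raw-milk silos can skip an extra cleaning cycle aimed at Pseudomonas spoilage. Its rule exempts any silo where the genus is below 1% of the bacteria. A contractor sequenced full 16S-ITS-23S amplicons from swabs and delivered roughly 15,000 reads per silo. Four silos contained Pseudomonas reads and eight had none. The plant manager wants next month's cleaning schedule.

Long-amplicon profiles can show nothing for a genus that exceeds 10% of a sample, even when neighboring samples test positive.

**1. Which silos are exempt so far?**

None are, since neither 15,000 reads nor four positives demonstrate recovery in the other eight.

**2. What would justify an exemption?**

Retest the extracts by Pseudomonas and total bacterial qPCR, including blanks and positive controls. The 16S share, or the validated limit if undetected, must fall below 1%.

**3. Does every workflow fail this way?**

Findings are mixed. Have the contractor sequence a known mixture of dairy isolates.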